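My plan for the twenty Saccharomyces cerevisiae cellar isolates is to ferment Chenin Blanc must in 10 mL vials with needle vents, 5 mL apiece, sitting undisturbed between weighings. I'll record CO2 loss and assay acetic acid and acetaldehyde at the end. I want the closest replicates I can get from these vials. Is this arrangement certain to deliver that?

It's the right start, but results vary between labs, so I need my own check. Static 5 mL repeats better than shaken 5 mL, which usually gives less acetic acid. Shaken 3 mL repeats worst, with acetic acid and acetaldehyde far above wine levels behind normal mean CO2 curves. Curves alone therefore can't validate my setup.

I'll run one isolate in six static and six shaken 5 mL vials together, comparing means and scatter and checking concentrations against ordinary wine. If static gives wine-like values with clearly smaller standard deviations and coefficients of variation, I'll commit all twenty.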